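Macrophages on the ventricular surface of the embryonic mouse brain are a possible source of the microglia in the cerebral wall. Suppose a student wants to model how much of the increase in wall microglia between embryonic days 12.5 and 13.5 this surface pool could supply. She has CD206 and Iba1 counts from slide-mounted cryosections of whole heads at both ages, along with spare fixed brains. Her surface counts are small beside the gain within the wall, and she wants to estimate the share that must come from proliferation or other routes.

The model's starting pool was counted on cryosections, yet it consists of cells with no tissue around them. In life, most intraventricular macrophages adhere to the ventricular surface. In slide-mounted sections they detach, and some pile up on the glass, where they seem to float in the lumen. An intact head is no guarantee against this. Cells inside the wall stay put, so the model would understate the surface pool and exaggerate the need for other sources.

Staining bare floating slices also fails, and its losses are too patchy for a correction factor. The pool must be measured again with the surface covered.

1. Embed the spare brains in agarose, ventricles unopened.
2. Cut vibratome slices about 500 µm thick.
3. With minimal rinsing or transfer, gently drop agarose onto each slice. This second embedding matters most, because cutting has exposed the lumen.
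4. Add a coverslip, let the gel set, and remove the coverslip.
5. Stain within the gel for CD206, Iba1 and ZO-1, which outlines the surface.
6. Take confocal stacks away from the cut faces. Count attached cells per area, wall cells per volume, and unattached luminal cells separately.

Pilot the conditions, starting from 4% paraformaldehyde fixation, 2–3% low-melting agarose near 37°C, and antibody incubations of one to three days. Count only at depths with even signal, and watch for bare patches, clumps or cells on the glass.

Densities obtained this way approach those in vivo, although validation is slender and confined to day 13.5. If reporter embryos are available, image slices before and after staining.

For the model, multiply surface density by the region's surface area and wall density by its volume. Keep the ages separate, since surface density is much higher at day 12.5. Even sound counts show only whether the pool is a plausible source, and do not prove migration.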